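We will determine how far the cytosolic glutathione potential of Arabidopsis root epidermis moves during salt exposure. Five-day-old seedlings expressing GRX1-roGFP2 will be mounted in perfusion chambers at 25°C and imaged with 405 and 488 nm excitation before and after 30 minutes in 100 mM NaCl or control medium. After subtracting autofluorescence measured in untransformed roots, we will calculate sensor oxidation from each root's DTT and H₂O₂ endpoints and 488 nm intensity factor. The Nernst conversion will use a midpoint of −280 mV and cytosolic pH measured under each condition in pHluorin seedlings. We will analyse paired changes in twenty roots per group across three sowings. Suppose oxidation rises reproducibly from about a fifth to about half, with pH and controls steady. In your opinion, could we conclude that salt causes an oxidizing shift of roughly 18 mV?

The conversion can be checked directly. A sensor that is one fifth oxidized has an oxidized-to-reduced ratio of 0.25, and one that is half oxidized has a ratio of 1. For a two-electron couple at 25°C, the potential changes by about 12.8 mV per natural-log unit, so this fourfold increase gives about 17.8 mV. At pH 7, that corresponds to moving from roughly −298 to −280 mV. Both values lie well within the sensor's responsive range.

Salt could acidify the cytosol and alter the midpoint, but pH was measured under each condition and stayed steady, so the correction cancels in the difference. Any fixed error in the assumed midpoint cancels too. Osmotic shrinkage, focus drift or loss of sensor could change brightness, but these largely divide out of the excitation ratio. Autofluorescence is subtracted, while each root's endpoints and the 488 nm factor account for the nonlinear relationship between ratio and oxidation. Steady controls argue against mounting stress or illumination producing the rise.

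The sensor must also report the intended pool. Fused glutaredoxin equilibrates it with glutathione quickly relative to a 30-minute exposure, and peroxide acts on it mainly through that pool. Some sensor enters the nucleus, but glutathione exchanges readily through nuclear pores. Glutathione disulfide could be exported to the vacuole, and reduced glutathione could be consumed or concentrated by water loss. Those processes would change the actual cytosolic potential, so they are possible contributors to the result rather than measurement errors. They would matter for a claim about total glutathione or the amount oxidized, and neither is being made. Likewise, separating ionic from osmotic effects concerns mechanism and is unnecessary for describing the response to NaCl.

I would accept the conclusion as stated, with no changes. I am fairly confident that these results would show an oxidizing shift of roughly 18 mV in the epidermal cytosolic glutathione potential after 30 minutes in 100 mM NaCl, with little risk of artefact.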